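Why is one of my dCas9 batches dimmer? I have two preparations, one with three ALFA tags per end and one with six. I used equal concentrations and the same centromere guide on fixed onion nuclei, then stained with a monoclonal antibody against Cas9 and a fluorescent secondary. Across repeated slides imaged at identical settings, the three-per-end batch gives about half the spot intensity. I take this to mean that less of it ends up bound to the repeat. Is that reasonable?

Antibody signal depends on both the amount of bound protein and the accessible antibody sites on each molecule. With anti-ALFA minibody and a secondary, six tags per end gives about double the brightness of three per end, so a gap like yours could arise with equal binding.

Your antibody recognises Cas9 itself, however, and both proteins carry that epitope once. The extra tags recruit no antibody here, so your reading is reasonable. Subtract nuclear background, compare intensities as usual, and check the dimmer batch for aggregation or poor guide loading.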